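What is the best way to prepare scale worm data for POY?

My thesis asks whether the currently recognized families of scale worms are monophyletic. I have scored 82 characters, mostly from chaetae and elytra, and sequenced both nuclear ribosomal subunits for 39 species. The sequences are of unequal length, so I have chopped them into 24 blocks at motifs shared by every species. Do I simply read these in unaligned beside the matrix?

No, because that lets your matrix influence homology throughout both genes. Since alignment and tree are optimized together, bases can move toward whatever grouping the chaetae suggest, and a family can look uncontested when the sequences oppose it. Equal costs do not prevent this.

Redraw your blocks using rRNA secondary structure, verifying stems through compensatory substitutions.

- Confidently aligned regions keep their gaps and enter as prealigned, with gaps as a fifth state. Expect these to hold most sites.
- Ambiguous regions enter individually, unaligned. Join variable stem tips to their loops, but separate alternative structures and insertions in different helices.
- Helices that come and go each get one presence/absence character. Discard nucleotides from those lacking counterparts.

Search these with your matrix under equal costs and weights, and calculate Bremer support. For comparison, run fixed sites only, molecules only, morphology only and your original setup. See whether strong molecular clades vanish as implied alignments shift. Do check, since the evidence is narrow, and a stable tree can still rest on a mistaken structural alignment.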